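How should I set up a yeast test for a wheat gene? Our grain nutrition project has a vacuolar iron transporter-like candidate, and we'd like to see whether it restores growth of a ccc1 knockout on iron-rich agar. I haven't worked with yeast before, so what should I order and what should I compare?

Growth on these plates reflects both your protein and the yeast carrying it. Medicago VTL4 and VTL8 partially rescue the knockout in DY150, a W303 derivative, but fail in BY4741, so a false negative is a risk for your wheat protein too.

Order DY150 Δccc1. Express the gene from pYES2 and spot fivefold dilutions on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4. Look for improvement over empty vector, with wild type, Arabidopsis VIT1 and ideally VTL4 or VTL8 alongside. Repeat any BY4741 negative in DY150.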